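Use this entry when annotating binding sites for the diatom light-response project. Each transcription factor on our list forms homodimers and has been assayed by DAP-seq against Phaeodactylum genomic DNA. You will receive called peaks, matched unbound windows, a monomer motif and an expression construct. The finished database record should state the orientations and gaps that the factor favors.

DAP-seq peaks arise when immobilized protein captures genomic fragments, whether or not its sites resemble a known motif. In dimers spaced about 0–1 bp apart, one subunit may select very different bases. Those fragments are recovered, but a search for two consensus copies passes over them, even if they carry the leading dimeric site. Steps 2 and 4 matter most.

1. Count consensus pairs by gap and orientation. Preserve monomer abundance in the background to account for chance pairs. Enter negative short or overlapping spacings as pending, since even a mismatch allowance is unlikely to reveal altered halves.

2. Derive whole-dimer matrices de novo by high-throughput SELEX with long random inserts. Use untruncated protein, because truncation can shift spacing preferences. Build from enriched seeds and their single-mismatch neighbors, accepting several matrices per arrangement. Constrain neither half, or you will recreate the original blind spot.

3. If SELEX is unavailable, align and orient single matches, then build matrices from subsets with enriched words at fixed flanking positions. Ordinary discovery has too few peaks for long motifs. This workaround is unproven, so validate it on unused peaks.

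4. Scan from p = 0.00001 and calculate the ratio of hits in peaks to hits in shuffled peaks. Edit the informative bases in each matrix's altered half and repeat. Look for a severalfold decline, because one normal half can produce enrichment by itself.

5. Score bound and unbound windows by their best match, and compare precision–recall areas before and after adding each dimer to the monomer. Review peaks that only the dimer explains. Gains support altered motifs, but genuine conventional pairs may give none.

6. Record enriched conventional arrangements and validated altered ones with their matrices. Verify dimer binding by gel shift beside a single-site probe. Test borrowed matrices on simulated sequences selected with the factor's looser motif, since overlap alone can mimic enrichment.

Support for altered halves comes from a few plant MYBs, so assess each diatom factor individually. Where the learned halves match the monomer, consensus counts should suffice.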